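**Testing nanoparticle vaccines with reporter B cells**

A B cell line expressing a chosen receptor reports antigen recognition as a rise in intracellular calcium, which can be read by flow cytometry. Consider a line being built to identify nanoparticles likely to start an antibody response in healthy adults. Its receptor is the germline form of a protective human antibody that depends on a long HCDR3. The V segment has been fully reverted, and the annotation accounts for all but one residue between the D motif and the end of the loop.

The unexplained residue lies in a junction, which every recipient generates independently, and in the loop that governs recognition. Even a perfect reconstruction of the original ancestor might therefore give an atypical receptor. Retaining the mature residue may produce calcium signals that common precursors would never give.

The position is settled by population frequency. Deep heavy-chain repertoires from several unexposed people are searched with the reverted D-through-J pattern, anchored at the HCDR3 end, with its spacing intact and a wildcard at the unexplained site. Mutated D positions may match either germline or mature residues, and the V-D junction is unrestricted. Loops of the original length are examined first. With clonotypes counted once per donor, frequency equals a residue's count divided by all matches. The top residue goes into the receptor, even when it matches neither the antibody nor the D gene and may reduce signaling.

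The winner should withstand removal of any single donor. Support for this rule is narrow, and better human priming is unproven, so active particles should also be tested on lines bearing diverse natural junctions.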